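Dear student,

Immunologists use endotoxin-sensing cells to check that a purified protein carries no bacterial irritant. A preparation can satisfy those cells and still activate others, probably because it holds lipoproteins that work through a different receptor. A test that requires trouble to take one route overlooks trouble taking another.

That brings me to your project.

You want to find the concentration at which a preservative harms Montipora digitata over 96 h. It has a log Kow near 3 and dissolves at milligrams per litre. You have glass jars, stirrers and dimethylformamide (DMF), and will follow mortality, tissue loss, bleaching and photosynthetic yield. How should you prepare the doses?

If you chose DMF, those four measures would be your sensing cells, and the solvent your unnoticed irritant. You might declare stressed controls healthy. Indeed, DMF can make this coral throw out its digestive filaments below the accepted 100 µL/L, yet leave all four apparently unchanged at fifteen times as much. We don't know why.

The immunologists must remove their contaminant, but you need never add yours. Stir excess preservative in seawater for at least 48 h at test temperature, let it stand for an hour, and take the middle 80% by glass pipette. Dilute that, renew at 48 h, and analyse both fresh and aged water. Should you ever need DMF, score filament ejection against plain seawater controls.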